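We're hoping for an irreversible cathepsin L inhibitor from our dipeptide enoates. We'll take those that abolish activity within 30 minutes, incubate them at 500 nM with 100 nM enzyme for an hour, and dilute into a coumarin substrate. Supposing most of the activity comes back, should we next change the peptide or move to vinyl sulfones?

Both options accept a failure recorded at one early moment, when a sluggish success would look just the same. The red cell dehydrating agent Yoda1 invites that mistake: it works in minutes in saline, so it seems inactive in culture medium, where it takes hours.

Your hour is borrowed from the onset of inhibition, whereas permanent attachment probably comes well after binding. You could be abandoning compounds that already do what you want.

Mild Michael acceptors can silence this enzyme quickly and need hours more to become irreversible. Before any synthesis, compare 1-hour and 12-hour preincubations, diluting 100-fold and normalising each to enzyme held equally long in vehicle. If recovery sinks towards zero, provisionally call the compound a slow inactivator, then remove free inhibitor and look for a stable adduct by native mass spectrometry.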